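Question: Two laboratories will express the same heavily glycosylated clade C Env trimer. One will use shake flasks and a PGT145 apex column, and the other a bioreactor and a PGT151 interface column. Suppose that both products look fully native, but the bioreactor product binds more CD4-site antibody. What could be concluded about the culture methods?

Model answer: Each product has passed through a different selective capture. When molecules differ in how well they attach, the retained mixture differs from the starting one. Bead cleanup of DNA, for example, can lose short strands and make a sample seem mostly long.

The two columns could likewise draw different trimers from identical harvests. In one clade C trimer, PGT145 selection alone gives lower CD4-site and V3-glycan binding, so the bioreactor may get undeserved credit.

Nothing can yet be attributed to culture. Columns can shift epitopes that they never touch, probably through glycan selection, and native appearance doesn't exclude this. Split each harvest across both columns and a 2G12 reference, apply identical size exclusion, and measure binding at matched capture levels. Compare culture methods only within the same column.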